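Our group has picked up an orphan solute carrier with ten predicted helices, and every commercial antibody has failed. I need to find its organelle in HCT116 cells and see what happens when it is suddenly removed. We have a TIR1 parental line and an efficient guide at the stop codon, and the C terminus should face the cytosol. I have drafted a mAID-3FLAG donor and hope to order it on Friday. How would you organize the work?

Most people would make that one line, check its growth and stain for FLAG. However, the degron may stall most of the carrier along the secretory route while enough gets through to keep cells healthy. You could then name the wrong organelle. How often this happens in human cells is unknown, so check directly.

Order a second donor on Friday with 3FLAG alone, keeping the arms, linker and untranslated region identical. Edit in parallel, and determine location from the 3FLAG line by marker co-staining at several cell-cycle stages.

Stain untreated degron cells beside it, including endoplasmic reticulum and Golgi markers. Measure the fraction of background-corrected signal in each compartment per cell, looking for differences beyond clonal scatter. Blot both for altered processing. If they disagree, favor 3FLAG pending a second tag position.

Even a misrouted degron fusion can serve for removal, provided untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Confirm the phenotype by RNA interference, and include untreated degron and auxin-treated parental controls.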